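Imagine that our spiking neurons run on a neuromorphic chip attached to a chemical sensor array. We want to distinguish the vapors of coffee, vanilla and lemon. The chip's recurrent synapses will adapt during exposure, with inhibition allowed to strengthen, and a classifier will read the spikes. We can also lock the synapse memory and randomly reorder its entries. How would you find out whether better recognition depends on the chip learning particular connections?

Most of you will want to reorder the memory. Suppose recognition then collapses. You have damaged one working circuit, but you haven't asked whether a circuit that never learned could do equally well. That logic is the same in silicon as in software.

In simulated integrate-and-fire networks sorting three stimuli near ceiling, with inputs strongly favoring plasticity, we know the answer. Freezing and shuffling gives chance performance, yet a random network with the same strengthened inhibition recovers almost the entire gain. How much our chip recovers is something we must measure.

So read out g, the ratio of inhibitory to excitatory strength, before and after learning. With conductance synapses, strength means average weighted peak conductance times decay time times the absolute distance from rest to reversal. Load fresh weights from the original distribution and switch learning off. If g has doubled, double the inhibitory weights.

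Now replay identical sensor recordings through the original, trained and matched configurations. Fit each its own classifier, test on unseen recordings, and repeat over several seeds. Whatever improvement the matched configuration reproduces, report as achievable without learned connections.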